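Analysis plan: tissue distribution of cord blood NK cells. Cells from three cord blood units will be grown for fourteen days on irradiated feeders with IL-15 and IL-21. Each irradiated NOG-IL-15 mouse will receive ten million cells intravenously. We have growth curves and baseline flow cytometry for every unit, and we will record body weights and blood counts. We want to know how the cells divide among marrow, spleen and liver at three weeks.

NK cells taken straight from feeders and cytokines remain highly activated, even after a harvest wash. In irradiated IL-15 transgenic hosts, they can cause weight loss within 24–48 hours, severe enough with some donors to remove animals long before tissue collection.

We will therefore end each culture with a cytokine-free rest. Two days before transfer, cells will be washed and reseeded at one million per mL in RPMI with 10% serum, with no cytokines at any later feed. Surplus cells will be grown to cover losses. After injection, the host's human IL-15 will sustain the graft.

Cells will be released if CD69 has fallen while viability, CD16, NKp46 and NKG2D have held. Mice will be weighed beforehand and daily under approved humane endpoints.

Support for resting is limited, and we cannot assume it extends to these cord units. Each will first be piloted in irradiated mice for stable weight, minimal plasma human IFN-γ and human CD45⁺CD56⁺ cells at three weeks. Persistent activation or weight loss will prompt a four-day rest or a replacement unit.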